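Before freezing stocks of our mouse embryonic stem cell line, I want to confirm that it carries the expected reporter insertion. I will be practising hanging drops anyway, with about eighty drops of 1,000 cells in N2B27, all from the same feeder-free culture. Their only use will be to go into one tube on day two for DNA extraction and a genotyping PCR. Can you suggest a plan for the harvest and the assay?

Your drops will do the job. In N2B27, these cells form several unequal aggregates per drop instead of the single one seen with serum and LIF. That matters when someone infers aggregate number or size from the drops, and round-bottomed wells would then be the default. You are lysing everything together to read a genotype, which is the same however the cells were grouped.

Rinse the lids with PBS into one tube, spin down the material and remove the liquid without disturbing the small pellet. Extract genomic DNA with a protocol suited to low cell numbers, and elute in a small volume. Measure the concentration and use your normal amount of template.

Run your established reactions for the insertion junction and the unmodified allele. Include known positive DNA, parental DNA and a no-template control, then compare the bands with their expected sizes.

There is no need to count aggregates, measure them or change plates. Pool the drops as you intended and call the genotype from the PCR.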